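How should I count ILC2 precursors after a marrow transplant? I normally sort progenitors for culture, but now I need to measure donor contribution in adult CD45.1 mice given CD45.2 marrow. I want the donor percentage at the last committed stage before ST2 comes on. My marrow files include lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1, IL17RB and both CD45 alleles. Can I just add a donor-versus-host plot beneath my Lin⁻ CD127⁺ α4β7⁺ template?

Remove the α4β7 gate first. This integrin declines as IL17RB comes on, so your template would base the donor percentage on a small remnant of the stage.

From live singlets, take Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, then split them by CD45 allele. IL18Rα⁺ is correct for committed cells, since the receptor disappears only after ST2 arrives.

This staging rests on limited evidence, and transplantation can inflame marrow. Check in your recipients that α4β7 is lower on these cells than on PD-1⁺ IL17RB⁻ progenitors.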